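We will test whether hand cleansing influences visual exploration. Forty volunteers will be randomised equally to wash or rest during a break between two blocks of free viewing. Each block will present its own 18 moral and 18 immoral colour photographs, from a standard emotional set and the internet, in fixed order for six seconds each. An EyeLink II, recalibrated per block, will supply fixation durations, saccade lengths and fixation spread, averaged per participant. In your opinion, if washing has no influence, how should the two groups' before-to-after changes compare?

Your two blocks contain different photographs, so differences in contrast, clutter or subject placement could shift fixation durations, saccade lengths and spread. Those shifts could be substantial, and fatigue or familiarity with the task could add to them. However, both groups see the same pictures in the same order, so these effects enter both change scores and cancel when you compare them. To produce a group difference, the pictures would have to affect washers and resters differently, and random allocation leaves no systematic reason for that if washing does nothing.

Getting up to wash could also disturb the headband more than resting does. That would matter if it left a group-specific tracking error, but recalibrating before each block should keep any remainder small relative to scene-wide eye movements.

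If washing has no influence, the two groups should show the same before-to-after changes on all three measures, apart from sampling noise. Neither group's change need be zero, and both may shift noticeably in the same direction. Your test of washing is the difference between those changes, the group-by-block interaction, which should be near zero. The design is sound for that comparison.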